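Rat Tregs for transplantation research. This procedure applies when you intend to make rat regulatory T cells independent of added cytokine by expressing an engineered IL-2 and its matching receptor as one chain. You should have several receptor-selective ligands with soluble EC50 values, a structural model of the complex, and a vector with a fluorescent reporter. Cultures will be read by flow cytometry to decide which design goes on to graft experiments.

A ligand's potency in solution can point the wrong way once it is fused to its receptor. For one orthogonal IL-2 pair in cultured mouse Tregs, the weak ligand's fusion sustains cells and the potent one's does so poorly. The cause is unknown, and you must establish the order in rat cells yourself.

1. Include both weak and potent selective ligands. This matters most, because no later assay can recover a ligand you never cloned.
2. Put each on the same several linkers, including glycine-serine and CD25-derived types, because preferences differ between pairs. For termini about 41 Å apart, 15–26 residues is a workable range.
3. Withdraw cytokine, keeping transduced and untransduced cells together so that they share conditions. Include receptor-only, starved and cytokine-fed controls to show what absent and full support look like.
4. Measure phospho-STAT5 at 15–18 hours and on day three after transduction. Never select on one positive reading, since a poorly supportive fusion can produce one.
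5. Calculate enrichment as the reporter-positive fraction on day five of withdrawal divided by that on day one. Rank by this, because it shows whether the construct gives its carriers an advantage.
6. Read phospho-STAT5 in reporter-negative neighbors. Some fusions activate them, so absent enrichment can mean either shared support or a poor fusion. If neither population signals, examine the fusion protein, whose abundance the reporter does not establish.
7. Stain for Bcl-2 and follow dye dilution to confirm survival and division, since enrichment is only relative.
8. Check that the leading candidate still responds to native cytokines, and plan to confine it to Tregs. A working fusion makes autoreactive conventional T cells more damaging in mice. Foxp3 knock-in provides restriction in cultured mouse cells, but verify it in rat cells.
9. Advance the fusion that best sustains its own cells without activating neighbors, whatever its soluble EC50.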